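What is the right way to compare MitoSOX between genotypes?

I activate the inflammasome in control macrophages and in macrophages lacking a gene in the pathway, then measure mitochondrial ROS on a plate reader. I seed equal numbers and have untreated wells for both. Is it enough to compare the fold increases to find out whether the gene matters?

A whole-well reading is roughly the signal per cell multiplied by the number of cells still there. If your knockout resists pyroptosis while half the controls burst, a twofold difference can vanish, even in fold increases.

Run untreated and activated wells of both genotypes with and without 5 mM glycine. It holds off rupture but leaves gasdermin D pores working. Add it an hour before activation and keep it present during staining, washing and reading.

Before adding dye, measure supernatant LDH release as 100 × (sample − untreated)/(fully lysed − untreated). Protected controls should release about as little as knockouts. Otherwise, stimulate more briefly or more weakly. SYTOX crosses open pores, so it cannot confirm protection.

Divide blank-corrected fluorescence by the matching untreated value and test the genotype-by-glycine interaction across independent experiments. Controls pulling ahead under glycine suggests that lysis was hiding the gene's contribution.

Support for this approach is narrow, so also check that your cell counts match and that glycine leaves resting fluorescence alone.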